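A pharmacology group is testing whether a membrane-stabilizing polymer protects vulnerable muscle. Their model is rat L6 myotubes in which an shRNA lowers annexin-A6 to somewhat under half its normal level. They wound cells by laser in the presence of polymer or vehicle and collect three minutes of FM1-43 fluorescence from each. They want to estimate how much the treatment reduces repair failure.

Dye enters while a wound is open, so prompt sealing gives a low plateau and outright failure gives a steep rise. Cells with varying residual annexin can fall anywhere between.

Suppose that N wounded cells yield F clear failures and U undecidable traces. The failure fraction then lies between F/N and (F + U)/N. Since U can approach half of N, this interval could swallow a treatment effect, and choosing a cutoff adds no information.

A later observation does add some, because cells that never seal die and tend to detach. Recognizing an absence requires an address, so photograph and number the targets on gridded glass. One hour after wounding, count the missing cells, M, and compare M/N between polymer and vehicle. Because annexin depletion can hinder fusion, deliver the shRNA about eight hours into differentiation.

This reasoning assumes that loss tracks death, and evidence across laboratories is mixed. Check in both arms that uninjured neighbors remain and that attached cells are viable. Slow but successful sealing will go undetected by M/N.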